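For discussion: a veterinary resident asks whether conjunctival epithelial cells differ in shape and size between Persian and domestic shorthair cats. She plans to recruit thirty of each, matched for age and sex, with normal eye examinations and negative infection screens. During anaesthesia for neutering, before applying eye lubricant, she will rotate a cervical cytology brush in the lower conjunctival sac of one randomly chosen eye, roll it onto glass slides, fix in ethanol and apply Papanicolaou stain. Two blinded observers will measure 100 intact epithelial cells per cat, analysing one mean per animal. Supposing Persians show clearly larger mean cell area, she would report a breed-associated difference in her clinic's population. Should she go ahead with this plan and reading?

Between induction and sampling, the cat stops blinking and produces fewer tears, and a Persian's prominent eye may dry faster than a shorthair's. I wonder whether that could create a breed difference on the table. However, these cells lie in the lower conjunctival sac, sheltered by the lid. The enlargement and flattening associated with surface dryness reflect altered maturation over days or longer, so a short anaesthetic is unlikely to produce them. Sampling before lubricant also avoids coating the cells or changing their osmotic surroundings.

Next, the cells are pulled free and rolled onto glass. Rolling can distort them, air drying spreads them, and ethanol shrinks them. Ordinary Papanicolaou preparation involves fixing the smear while wet, and both breeds receive the same treatment, with only intact cells measured. Her values will describe fixed cells rather than living dimensions, but I see no strong reason for that to favour one breed.

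The brush also collects several epithelial layers, and superficial cells are broader than basal ones. Different eyelid anatomy might alter the mixture somewhat. Still, she uses the same instrument at the same accessible site, and nothing stated suggests systematically shallower sampling in Persians. A real difference in the proportion of large surface cells would itself be part of the breed's cytological picture.

Finally, Persians may experience lifelong differences in exposure and tear drainage despite normal examinations. That could enlarge their cells, but it would be a route by which breed is associated with cell size. It would undermine a claim of an intrinsic genetic difference in the cells, which she is not making. Examinations and infection screens reduce the risk that overt disease explains the result.

I would go ahead with the plan and reading as they stand. I am reasonably confident that a clear difference would support a breed association in her clinic's population, with little risk that handling alone created it.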